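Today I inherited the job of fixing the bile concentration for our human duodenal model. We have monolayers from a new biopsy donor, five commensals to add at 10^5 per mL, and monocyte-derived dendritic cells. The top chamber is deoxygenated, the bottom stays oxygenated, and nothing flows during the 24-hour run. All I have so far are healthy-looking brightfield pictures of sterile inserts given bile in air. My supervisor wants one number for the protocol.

Those pictures cannot settle it. Bile tolerated in air can kill under hypoxia, and dead monolayers can look intact. I could find a safe bile dose and a safe inoculum separately, but that assumes their harms add up. Here each may wreck the epithelium alone while the pair preserves it. I need to choose from wells containing everything.

I will include dendritic cells and the final oxygen conditions from the first plate. I will run replicate wells at 0, 2, 4 and 8 mM conjugated bile salts, at 4:1 with phosphatidylcholine, with and without our intended inoculum. Extra sterile wells at 0 and 4 mM in air will isolate oxygen's effect.

At 24 hours I will do live/dead staining and calculate Lucifer Yellow permeability as basal volume × basal concentration / (area × time × apical concentration). I will also measure basal TNF-α and IL-10, and each strain by viability qPCR.

The pass rule matters most. Combined wells must match hypoxic wells lacking both bile and bacteria for viability and barrier function, with margins set from replicate variation. Wells with only one component help me interpret the plate, but they cannot veto a dose.

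I will take the passing dose nearest the fasted 4 mM. I will not halve it untested for safety, since that could allow overgrowth. Sensitive strains will probably decline, which only matters if we need them. Before believing a damaged combined well, I will verify its inoculation, because a missed addition leaves bile unopposed.

I should expect damage by around 12 mM even with bacteria. If we need high doses, I can try thickening the mucus by air–liquid interface culture with vasoactive intestinal peptide, then retitrate because mucus alters bacterial growth.

Support for this protection is limited, particularly below 4 mM, and its mechanism is unsettled. I will confirm the number for every donor and consortium.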